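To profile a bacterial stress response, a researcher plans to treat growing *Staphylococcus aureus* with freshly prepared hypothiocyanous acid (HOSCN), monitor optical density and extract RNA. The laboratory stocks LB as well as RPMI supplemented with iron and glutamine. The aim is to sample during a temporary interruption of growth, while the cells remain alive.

**Which medium should be tried first, and why?**

LB is the better start. One might expect rich broth to neutralize HOSCN and thiol-poor RPMI to preserve it, but sensitivity runs the other way. For strain COL, 135–250 µM interrupts growth in LB for about one to two hours, while 250 µM has little effect in RPMI. Enzymatic stocks are dilute, so simply adding more may be impractical.

**How is the working dose found?**

Distribute three independent LB cultures at OD540 0.5 among volume-matched treatments of 0, 95, 135, 175 and 250 µM, using quantified, enzyme-free HOSCN. Record growth for four hours and take a dose whose interruption continues past sampling. Around 175 µM suits a 30-minute sample. Verify that viability has not declined and that *merA* is induced.

**What would an unchanged curve in RPMI mean?**

Alone, it would prove neither a failed stock nor an absent transcriptional response. Apply the same batch in LB, where inhibition would point to the medium. This check matters because the difference remains unexplained and may not extend beyond COL.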